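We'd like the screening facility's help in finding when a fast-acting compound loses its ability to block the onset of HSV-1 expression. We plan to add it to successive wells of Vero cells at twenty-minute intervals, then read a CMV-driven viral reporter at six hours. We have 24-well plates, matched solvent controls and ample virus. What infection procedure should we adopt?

You are locating a step by interrupting a whole population at known times. That gives a sharp boundary only if everyone reaches the step together, and a simultaneous start cannot ensure it when later waits vary.

With standard cold binding and warming to 37°C, some cells would already be expressing at a given addition while others were an hour or more away. If the compound acts near onset, its effect would fade gradually, and one brief target step could resemble prolonged action.

Synchronizing entry, nuclear entry included, doesn't bring HSV-1 expression into line, apparently because cells diverge largely after that. Temperature is the best available handle. Bind for an hour at 4°C, wash cold, and warm quickly to 39°C, checking a dummy well. Make every addition on a heated surface with prewarmed solutions. Choose an MOI near 20, which reduces the head start of the fastest cells even compared with doses that infect almost all. Since heat could affect both your compound and the CMV promoter, first compare 37°C with 39°C in a small run that also measures a native viral gene.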